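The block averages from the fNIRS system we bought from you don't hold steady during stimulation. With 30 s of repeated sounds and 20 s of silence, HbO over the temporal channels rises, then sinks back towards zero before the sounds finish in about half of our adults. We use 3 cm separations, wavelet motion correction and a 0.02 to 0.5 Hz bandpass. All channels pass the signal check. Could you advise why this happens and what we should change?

The likeliest cause is your 0.02 Hz high-pass filter. Your cycle lasts 50 s, so the response repeats at exactly 0.02 Hz. The filter weakens that component while passing the faster ones, making a steady plateau sag before the sounds end.

To check, reprocess the same recordings with the high-pass at 0.005 Hz, or with linear detrending only. Keep the 0.5 Hz low-pass and baseline each block to the 5 s before onset. If the plateau returns, use that setting for everyone, with no need to record again. Passing a simulated sustained response through your current filter will also show how much sag it creates.

If some remains, consider these in order:

- The response may really decline. Auditory cortex adapts to repeated sounds, and fast trains can produce mainly onset and offset peaks. Try varied sounds or a slower rate in a few affected adults, and see whether the response holds. Any undershoot after each sound could also add up and lower the plateau, so look for a dip 6 to 10 s after the block in the refiltered data before calling it adaptation.
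- Scalp blood flow or breathing changes may mask it, even in channels that pass the signal check. Suspect this if the HbO dip appears across most of the array while HbR stays lowered. Regress out short channels of about 8 mm if you have them. Otherwise, try channels away from auditory cortex as regressors, bearing in mind that this can remove some real signal.
- Wavelet correction may be too aggressive. Compare a still participant's averages with it on and off. If the shape changes, raise the threshold (an interquartile range factor of 1.5 is usual) or correct only flagged segments.

For statistics, we suggest a GLM with drift terms and an autoregressive noise model, fitted without the bandpass. If the decline proves real, model the onset and sustained parts separately. In future recordings, vary the silence between about 20 and 35 s, which allows fuller recovery and keeps slow blood pressure waves from lining up with your blocks.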